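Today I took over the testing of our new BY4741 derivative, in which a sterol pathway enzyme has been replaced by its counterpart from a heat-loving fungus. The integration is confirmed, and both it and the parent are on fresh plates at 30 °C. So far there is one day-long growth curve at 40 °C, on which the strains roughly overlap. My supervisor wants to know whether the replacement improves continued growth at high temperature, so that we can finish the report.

That curve only covers the first day out of 30 °C, and a real benefit can take longer than a day or two to show. Perhaps both strains initially live on the enzymes and lipids they brought along, although that has not been demonstrated. Such material is diluted by division, so trimming the first hours or leaving a saturated flask longer will hardly help. I need to keep the cells dividing in the heat for about a week.

1. I will check that the shaker holds 40 °C within 0.5 °C and that the parent struggles but grows. Going hotter could erase the benefit, probably because other enzymes fail too.
2. I will pick five colonies per strain into YPD at 30 °C and keep these ten lineages separate throughout.
3. Each will start at OD600 0.1 in 20 mL of YPD, at 40 °C and 200 rpm.
4. Every 24 hours, I will measure OD600 and restart at 0.1 in fresh medium. The transfer is 0.1 × 20 mL / OD600, so a reading of 2 would call for 1 mL of culture and 19 mL of YPD.
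5. I will complete seven passages even if the early ones show nothing. I will plot them all and add more if either strain is still trending up or down. The evidence on the length of the delay is thin, so my plot must decide when growth is stable, regardless of p values.
6. I am fixing the analysis window now as the last three passages. Successive days of one lineage are not independent, so each lineage contributes one mean to a two-sided Welch's t-test.

I will believe a lead that holds across days and lineages. If one lineage suddenly jumps, I will suspect a mutation and repeat with independent transformants. A matching series at 30 °C will tell me whether any gain is specific to heat. If the report needs an actual growth rate, I will record a full curve during a late passage.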